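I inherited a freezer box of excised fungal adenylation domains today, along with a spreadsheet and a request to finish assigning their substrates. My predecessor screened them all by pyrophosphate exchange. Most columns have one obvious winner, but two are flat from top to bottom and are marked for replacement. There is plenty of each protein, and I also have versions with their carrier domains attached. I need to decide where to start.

What does a flat column actually tell me? Only that label never got back into ATP. These two might make adenylates perfectly well and hardly reverse the reaction. I have little evidence on how likely that is, but I can look for forward activity before replacing anything.

I'll give both the complete panel with hydroxylamine, turning any adenylate into a hydroxamate. That means 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂ and 150 mM hydroxylamine in 300 µL of 75 mM Tris, pH 8, for 16 hours at 30 °C. Tomorrow I'll add equal parts iron reagent (10% ferric chloride hexahydrate, 3.3% trichloroacetic acid, 0.7 M HCl), pellet the protein and measure at 540 nm. I need to subtract enzyme-free readings for every substrate and compare with a tube lacking amino acid.

Any convincing winner goes onto the phosphopantetheinylated carrier version for intact MS. I mustn't flood it, or several residues might attach and hide my expected shift, the amino acid's mass less 18.01 Da. About two equivalents of substrate and ATP should do.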